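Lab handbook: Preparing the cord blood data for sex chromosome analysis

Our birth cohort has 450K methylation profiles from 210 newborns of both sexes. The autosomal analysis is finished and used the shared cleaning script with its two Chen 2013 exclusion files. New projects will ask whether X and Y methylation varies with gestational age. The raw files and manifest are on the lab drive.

1. Join each exclusion file to the manifest and tally distinct probes by chromosome. Coverage is uneven, so overall percentages cannot predict X losses.
2. Judge the files separately. Chen's cross-reactive file covers X and Y, but the polymorphic file flags neither, leaving both unscreened for variants.
3. Apply a recent polymorphism annotation containing X entries, so that genotype is less likely to be mistaken for methylation. About 150–180 X probes should go at minor allele frequencies above 1%.
4. Record the version, cutoff and removals per chromosome, because a script can finish normally while removing nothing.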